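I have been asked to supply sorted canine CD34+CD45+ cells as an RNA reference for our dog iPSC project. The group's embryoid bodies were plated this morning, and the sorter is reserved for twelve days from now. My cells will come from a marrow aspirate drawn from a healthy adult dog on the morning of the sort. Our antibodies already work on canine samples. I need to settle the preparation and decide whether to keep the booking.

My first thought is whether the date matters. It would if I were taking cells from the attached embryoid bodies. With BMP4, VEGF and FGF2 followed by erythropoietin-containing cytokines on day 6, their double-positive population appears around days 6–7 and can be lost by day 9. For that material I would aim at day 7 and sample the neighbouring days.

My source, however, is fresh adult marrow. It maintains progenitors continuously, so there is no brief wave of differentiation for me to catch. The age of the cultures in the incubator has no bearing on what is in the aspirate. I will keep the booking and use the ordinary preparation.

I will collect into anticoagulant, isolate mononuclear cells promptly, and stain for CD34, CD45 and viability. Using compensation and fluorescence-minus-one controls, I will gate live single cells that are CD34-positive, with dim CD45 and low side scatter. After checking purity on a small sample, I will lyse the rest for RNA and label it as adult marrow progenitors.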